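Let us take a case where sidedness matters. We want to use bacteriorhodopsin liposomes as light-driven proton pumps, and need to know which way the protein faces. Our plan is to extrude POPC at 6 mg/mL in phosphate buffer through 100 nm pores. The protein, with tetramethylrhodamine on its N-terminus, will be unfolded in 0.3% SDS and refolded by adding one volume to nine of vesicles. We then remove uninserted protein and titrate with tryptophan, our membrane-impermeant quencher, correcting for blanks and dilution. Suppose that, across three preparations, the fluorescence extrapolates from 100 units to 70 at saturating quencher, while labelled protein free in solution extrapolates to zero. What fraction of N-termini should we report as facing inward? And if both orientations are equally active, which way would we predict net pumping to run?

An impermeant quencher reaches only labels on the outside of a sealed vesicle, so the fluorescence that survives comes from N-termini in the lumen. This requires the vesicles to withstand the SDS we add with the protein. Tenfold dilution leaves 0.03% SDS, about 1 mM, against about 7 mM POPC. Even if all of it entered the membranes, we would have only one detergent molecule per seven lipids, whereas solubilisation begins at roughly one per lipid. Our vesicles should therefore remain closed.

Free labelled protein is quenched completely, so we can assign the 30 units lost to outward-facing N-termini and the remaining 70 to protected ones. We report about 70% of N-termini as facing inward.

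Bacteriorhodopsin moves protons from its C-terminal side, normally cytoplasmic, to its N-terminal side, normally extracellular. Thus 70% of our molecules pump inward and 30% outward. We predict net inward pumping, at about 40% of the initial rate of a uniformly oriented population, so illumination should acidify the lumen.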